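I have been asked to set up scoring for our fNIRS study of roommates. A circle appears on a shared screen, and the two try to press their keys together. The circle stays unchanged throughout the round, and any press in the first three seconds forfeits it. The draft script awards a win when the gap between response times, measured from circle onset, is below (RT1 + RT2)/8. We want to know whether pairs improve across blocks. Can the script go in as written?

Keep the usual rule. I would worry if players could react immediately, because fast reactions are naturally similar and win without coordination. That would call for smoothly narrowing the margin below 1.6 s and telling players only that speed makes the task harder. Here, pressing before three seconds forfeits the round, so racing always loses and the adjustment would change no valid trial. I will compare blocks as planned, viewing raw gaps too, since longer waits widen the margin. Findings on racing vary between labs, so I will check our pilot response times.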